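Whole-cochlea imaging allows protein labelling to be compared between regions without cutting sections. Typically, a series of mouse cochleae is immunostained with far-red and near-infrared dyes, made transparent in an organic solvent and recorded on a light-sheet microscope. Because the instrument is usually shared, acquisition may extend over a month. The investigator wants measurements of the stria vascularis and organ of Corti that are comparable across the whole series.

Clear in ethyl cinnamate (ECi) when specimens must wait, or else clear small batches in dibenzyl ether (DBE) and image each within one week. The survival of a dye is no guide to safe storage. After one to two weeks in DBE, nonspecific fluorescence builds up in the stria at 647 nm and, almost invariably, at 790 nm. It can surpass the real label, creating false positives and inflating strial ratios, even as fading pigment makes the specimen look clearer. Being local, it survives subtraction of neighbouring background, and random imaging order does not remove it. It matters less for hair cell counts in which the stria is masked.

**Preparation.** Cut away excess bone and vessels, then embed in 1% low-melt agarose with the modiolus perpendicular to the optical path. All incubations are stationary, because agitation can rupture the organ of Corti. Dehydrate through hourly changes of 20, 40, 60, 80 and 100% ethanol with occasional inversion, followed by fresh 100% overnight.

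**The ECi route.** Place specimens directly in ECi overnight or longer. Protected from light at room temperature, they remain stable for several weeks. More pigment persists, so establish beforehand that strial targets are visible.

**The DBE route.** Begin dehydration about three days before a session, for that session's specimens only. Continue with dichloromethane and ethanol at 2:1 for three hours, two 15-minute baths of pure dichloromethane, and approximately one day of DBE. If the chamber contains ECi, equilibrate in it for at least an hour. Stain later batches as needed, or hold them uncleared in PBS with azide, dark at 4 °C. Neither this hold nor long ECi storage after DBE has been tested.

**Verification.** The time limits are qualitative and are not established for albino animals or other organs. Process controls without primary antibody in parallel, and plot intensity against storage time by region and channel. Storage should end before their strial signal climbs.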